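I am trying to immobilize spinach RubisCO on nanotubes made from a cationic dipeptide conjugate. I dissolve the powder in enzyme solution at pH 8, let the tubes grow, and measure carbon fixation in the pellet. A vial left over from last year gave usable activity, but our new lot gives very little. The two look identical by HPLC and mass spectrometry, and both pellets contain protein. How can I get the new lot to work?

Growing tubes around the enzyme is the usual approach, but it exposes RubisCO to free peptide monomer, which can inhibit it even when finished tubes are harmless. Your old powder may have partly assembled in storage, a change neither purity check would reveal. Build the tubes first, remove leftover monomer, and add RubisCO last.

1. Assay RubisCO alone, with freshly dissolved peptide, and with isolated tubes at the same peptide concentration. A loss confined to fresh peptide supports this explanation. Check this because the effect is established for only a few related peptides, and its mechanism is unknown. Compare both powders by electron microscopy too.
2. Dissolve peptide at 10–20 mM in a RubisCO-compatible buffer without enzyme. Sonicate briefly and leave for three days at room temperature.
3. Spin at about 400,000 g for one hour at 4 °C. Discard the supernatant and resuspend in fresh buffer. This is the crucial step, since monomer remains after assembly.
4. Add RubisCO, incubate for 16–20 hours at 4 °C, then pellet and resuspend, saving the supernatant.
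5. Titrate the load using about 0.8 mg/mL tubes. Expect full binding up to roughly 1 mg/mL enzyme and a risk of precipitation above 2 mg/mL.
6. Calculate recovery as total pellet activity divided by the activity of a matched free-enzyme control. Active loading is pellet activity / (free-enzyme specific activity × scaffold mass), and it may improve around tenfold.
7. Measure supernatant protein and activity. If both are absent yet recovery is low, suspect inhibition, blocked active sites, or precipitation. A pellet after five minutes at 8,000 g points to precipitation.
8. Confirm that activity survives washes with up to 300 mM salt, and repeat with independent lots.

Do not rely on aging the new powder, because assembly during storage is erratic.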